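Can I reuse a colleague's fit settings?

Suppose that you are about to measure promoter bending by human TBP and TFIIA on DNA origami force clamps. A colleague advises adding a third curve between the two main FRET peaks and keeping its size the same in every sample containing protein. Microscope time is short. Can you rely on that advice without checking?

No. Clamps with TBP do show additional signal around E = 0.4–0.5, unlike free duplexes, but its constant size is unproven. Locking an area that really changes could distort your bent fractions.

Record the free promoter duplex with and without your proteins, since bare origami cannot expose this signal. Then refit existing clamp replicates with the third Gaussian omitted, fixed and free, choosing well-resolved histograms from weak to strong bending. If the duplex lacks the signal, the free area holds within replicate error and your conclusions agree, adopt the fixed area as a nuisance term.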